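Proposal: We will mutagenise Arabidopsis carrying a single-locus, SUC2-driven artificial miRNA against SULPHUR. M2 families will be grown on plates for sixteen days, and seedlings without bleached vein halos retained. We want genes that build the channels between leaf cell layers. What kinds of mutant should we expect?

Review: The selection sees whether a signal arrives, however it travels. A broken pathway looks dispensable whenever a bypass produces the same response. A fungus lacking its sensor for the fungicide fludioxonil, for example, can still mount a stress response at very high doses, by an unknown route.

Here RNA enters the phloem, largely through primary plasmodesmata, and reaches young leaves. This probably keeps halos visible when the secondary channels between layers are defective. Your collection is likely to favour silencing failures and miss the mutants you want.

Drive the RNA from epidermal ATML1, making bleaching depend on secondary plasmodesmata. Select partial regreening across the blade, preferably with epidermal silencing intact. Keep candidates with reduced miRNA until you have measured their mesophyll/epidermis ratio, and pursue those falling below the parent's.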